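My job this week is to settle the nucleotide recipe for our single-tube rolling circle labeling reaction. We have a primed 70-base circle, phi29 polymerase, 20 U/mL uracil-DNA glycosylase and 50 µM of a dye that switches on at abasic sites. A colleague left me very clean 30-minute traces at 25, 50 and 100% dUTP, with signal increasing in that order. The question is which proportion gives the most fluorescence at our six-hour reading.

Each trace builds up as the polymerase inserts uracil, the glycosylase removes it, and dye occupies the gap. Frequent uracil makes sites quickly, which explains the order I've been given. It also packs labels together, where they can quench and disturb the duplex. That may be why the advantage fades after approximately 100 minutes, and why mixes below about 2% come out ahead in long incubations.

So these traces stop too soon, and they omit the range I most need. Extrapolating them would steer me to the wrong end of the scale.

I'll set up 0, 0.5, 1, 2, 10 and 100% dUTP within a 1 mM dUTP/dTTP pool and log six hours at 37 °C. At full consumption, my dye would run out above 5% anyway. The decision will rest on six-hour fluorescence, corrected with the uracil-free tube.

I expect a winner near 1%, though that is a thinly supported guess for our circle. If the bottom of my range is best, I'll dilute the dUTP further. Then I'll rerun the leader and the fractions flanking it.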